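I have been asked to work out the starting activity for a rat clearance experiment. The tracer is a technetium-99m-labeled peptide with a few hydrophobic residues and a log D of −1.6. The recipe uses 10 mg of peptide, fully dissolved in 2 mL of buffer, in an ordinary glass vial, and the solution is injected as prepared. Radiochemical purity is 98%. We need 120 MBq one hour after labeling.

A hasty estimate that wrote off four fifths to the glass would have me ordering five times too much. Losses like that arise when only a few micrograms of a sticky peptide are present, so the wall can hold most of it, even at negative log D. This vial contains 10 mg, far more than its surface could bind. I have no reason to silanize it or add carrier. The usual calculation gives 120 / (0.98 × 0.89 for decay), or 138 MBq. I'll start with 160 MBq to cover transfers and assay the syringes as always.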